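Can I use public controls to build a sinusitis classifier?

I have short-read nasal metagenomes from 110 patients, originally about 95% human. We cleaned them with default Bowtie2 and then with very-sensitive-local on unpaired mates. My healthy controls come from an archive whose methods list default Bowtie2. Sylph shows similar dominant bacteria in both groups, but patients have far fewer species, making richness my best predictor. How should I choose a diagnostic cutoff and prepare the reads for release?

Hold off on the cutoff, because your classifier may be recognising the host filter. Your second pass can remove around two-thirds of Sylph's species calls, even from previously cleaned reads. Rare species go first, so matching dominant bacteria, small Bray-Curtis distances and good recovery of simulated viruses offer little reassurance.

1. Keep your input reads under controlled access, and download the control reads.
2. Process both groups against T2T-CHM13 in two ways, using default end-to-end alignment and `--very-sensitive-local` with mates unpaired. Start the patients from files that predate your second pass. Drop a pair if either mate aligns.
3. Profile everything with one Sylph database and configuration. For each sample, compute 1 − (sensitive count / default count), and compare Shannon diversity and evenness.
4. Find consistently depleted species with a model that treats filter as a fixed effect and sample as a random effect.
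5. Compare estimated average nucleotide identity for surviving species. A fall hints that bacterial reads were removed, and a rise hints that human interference was removed. This is only a heuristic. Examine several species, since limited evidence suggests low-GC genomes suffer more.
6. For lost species that matter to your classifier, align discarded reads to their genomes and the human genome. Full-length bacterial matches spread across the genome suggest real loss. Better human matches suggest a false call.
7. Fit and validate the cutoff separately under each filter, always comparing identically processed patients and controls. Report both results, since neither count is known to be correct. If the gap disappears, richness does not support your classifier.
8. Release the sensitive T2T-CHM13 files, as default GRCh38 filtering can leave enough human reads to reveal sex. Finding nothing on rerunning the same filter does not prove anonymity.

The expected drop rests on nasal data and one profiler, so rely on your own figure from step 3. Any cutoff must be published with its filter settings.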